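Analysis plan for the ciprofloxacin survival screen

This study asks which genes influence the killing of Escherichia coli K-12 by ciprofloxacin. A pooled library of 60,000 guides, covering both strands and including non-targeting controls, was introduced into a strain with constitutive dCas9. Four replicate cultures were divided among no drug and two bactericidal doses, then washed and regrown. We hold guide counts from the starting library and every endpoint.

Averaging all guides for each gene is the customary starting point, but it mixes strong coding-strand repression with mild template-strand repression. Keeping only strong guides also fails, because those against ribosomal genes are lost before dosing. For such dosage-sensitive genes, we will treat guides pairing with the template strand as partial loss-of-function alleles.

Using frequencies, we will calculate log2(untreated/initial) and log2(drug/untreated). Genes retaining at least two coding-strand guides with reproducible untreated counts will be scored from those. Essential genes whose strong guides have disappeared will receive labeled template-strand scores, with flat scores considered inconclusive. Non-targeting guides alone will supply the null for Z = (gene mean − null mean)/null standard deviation and for Mann-Whitney tests with false discovery correction.

Template-strand responses will be plotted by functional class at each dose. We predict a positive ribosomal shift, probably larger at the higher dose, although direct evidence comes from one other species. Since slow growth alone can mimic enrichment, any claim of protection will require absolute colony counts from mild inducible knockdowns.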